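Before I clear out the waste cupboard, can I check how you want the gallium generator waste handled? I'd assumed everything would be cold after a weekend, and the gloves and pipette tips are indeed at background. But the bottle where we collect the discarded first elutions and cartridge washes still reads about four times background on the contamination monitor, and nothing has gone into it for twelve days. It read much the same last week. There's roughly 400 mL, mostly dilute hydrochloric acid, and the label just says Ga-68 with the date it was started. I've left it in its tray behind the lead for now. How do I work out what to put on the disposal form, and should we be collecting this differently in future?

That's almost certainly germanium-68 breakthrough, which collects in first elutions and cartridge washes. It has a 271-day half-life and keeps making fresh Ga-68, whereas the original gallium is long gone. Keep it capped in its shielded tray and relabel it "Ge-68/Ga-68 in dilute HCl, activity pending".

For the form, mix the bottle and gamma count 1 mL against a blank, then recount the next day to confirm it holds steady. Convert to Bq/mL using a Ga-68 efficiency for the same geometry, and multiply by the total volume. The two are in equilibrium, so that is also the Ge-68 activity. If it's too weak, count longer or ask for gamma spectrometry, as the contamination monitor can't give a reliable figure.

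Record the nuclides, activity, reference date, volume and acid concentration. Your radiation protection adviser should confirm the route under your permit, since a tenfold decay takes two and a half years.

In future, collect first elutions and washes as Ge-68 waste, separate from short-lived waste, and monitor spent cartridges after 48 hours too. Check the generator's latest breakthrough result against its specification, although traces in this bottle are expected. The gloves and tips at background can go through your normal clearance procedure.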